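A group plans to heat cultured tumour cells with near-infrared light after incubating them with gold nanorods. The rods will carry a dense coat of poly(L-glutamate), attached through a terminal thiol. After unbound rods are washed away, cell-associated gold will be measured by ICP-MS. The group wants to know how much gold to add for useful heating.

The amount of a particle that cells retain can depend as much on how a polymer is attached as on which polymer it is.

Question 1. Can the group assume that its coating increases retention?

No. On anionic liposomes, dense end-grafted poly(L-glutamate) lowers association about tenfold from the bare level in an ovarian cancer line. Layered over poly(L-arginine), it raises association about tenfold. Other grafts help, including lipid-anchored hyaluronan in CD44-rich liver cancer cells. Thiol anchoring is end-grafting, so the group should allow for a loss, but the liposome figures do not establish what gold will do.

Question 2. How should the group find out?

It should prepare grafted rods, stable anionic rods without targeting polymer as the bare reference, and anionic rods coated with poly(L-arginine) followed by 100-residue poly(L-glutamate). After checking that all remain dispersed in medium, it should give its own cells equal gold doses for the same time, such as 4 hours. It should then wash, digest the samples and measure gold. Untreated cells and rod-treated wells without cells supply the background to subtract. Dividing each coated result by the bare result, at equal cell numbers, reveals the coating's effect. Measuring grafted rods alone would show that gold was present without revealing whether the polymer helped. The result counts both attached and internalised rods, and both can generate heat.

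Question 3. Which rods and dose should go under the laser?

A coating that reaches or surpasses bare requires no extra gold. For one that falls far short, 3, 10 and 20 times the dose are worth trying, though they may not close the gap. A weak graft merits keeping only if thiol attachment is essential, retained gold rises in proportion to dose and unilluminated cells remain viable. Failing that, the group should irradiate with whichever of the bare or layered rods leaves more gold with the cells.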